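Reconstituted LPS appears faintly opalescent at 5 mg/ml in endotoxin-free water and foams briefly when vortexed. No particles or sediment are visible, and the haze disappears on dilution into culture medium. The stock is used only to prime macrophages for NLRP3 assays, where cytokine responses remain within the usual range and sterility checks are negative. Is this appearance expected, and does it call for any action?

Yes, that appearance is expected, and you can keep using the stock. LPS is amphiphilic, so at 5 mg/ml it forms aggregates that scatter light, and it foams much like a mild detergent. Haze that disappears on dilution fits this, and your normal cytokine responses and negative sterility checks give no reason to investigate.

A few routine habits will keep priming consistent:

- Bring each aliquot to room temperature and vortex well before pipetting, so the aggregates are evenly dispersed.
- Store small aliquots at -20 °C and avoid repeated thawing. A working aliquot generally keeps for about a month at 4 °C, subject to the supplier's guidance.
- Make an intermediate dilution, such as 100 µg/ml, to dose accurately. Typical priming uses 100 to 500 ng/ml for three to four hours, but keep the conditions that already work for you.
- Prepare dilute working solutions fresh, because losses to tube walls matter more at low concentrations.
- Avoid filtering or spinning the stock to clear it, since either can remove LPS.

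Replace it only if you see increasing turbidity, clumps that won't disperse or a sustained drift in priming. When you eventually change lots, save a few of these aliquots for a side-by-side TNF dose response, since equal masses can differ in potency.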